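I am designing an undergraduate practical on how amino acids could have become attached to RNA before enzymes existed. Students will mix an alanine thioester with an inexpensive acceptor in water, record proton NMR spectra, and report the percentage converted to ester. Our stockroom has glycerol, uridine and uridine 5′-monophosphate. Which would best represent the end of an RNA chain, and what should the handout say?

The natural first pick is the monophosphate, since it looks most like RNA, but it would leave students with little product. Choose unprotected uridine. Nucleosides react comparably to the singly charged phosphodiesters found in RNA, whereas a monoester's additional charge probably raises the diol's pKa. Glycerol does not react, and uridine's 5′-hydroxyl hardly interferes.

Have students combine 20 mM uridine and 200 mM free-amine thioester in 0.5–1 M MES, pH 6.5, at room temperature, then follow the spectra until at least a day has passed. They should total the H1′ integrals for the 2′-ester, 3′-ester and bis-ester and divide by the total for all uridine species. Tell them to expect roughly 20–25%. Assign some students 2′-deoxy and 2′,3′-dideoxy controls, which should barely change.

The handout should explain that a claim about RNA itself needs confirmation on a labelled duplex, using a cold denaturing gel near pH 5. Outcomes vary among laboratories, so try uridine and its monophosphate side by side before printing it.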